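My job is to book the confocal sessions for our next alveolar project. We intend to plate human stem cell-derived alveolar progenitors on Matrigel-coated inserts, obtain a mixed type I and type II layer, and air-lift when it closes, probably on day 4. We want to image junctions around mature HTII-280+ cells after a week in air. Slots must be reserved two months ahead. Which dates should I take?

Day 11 is the easy answer, but it assumes that a closed layer already holds all the cell types we need. Covering a surface and building a minority population can run on separate clocks. If the second is slower and prefers the initial conditions, moving on at the first milestone leaves it short.

I know this happens with primary fetal alveolar cells in small-molecule medium. Their type II cells accumulate after a type I-like sheet forms, perhaps using it as a niche, and do better submerged. If ours behave similarly, day 11 would give me sparse targets, and I might blame the differentiation. With another cell source and medium, that is only a suspicion.

The fetal schedule is 7–14 days submerged to build the population, then 7–14 days in air to mature it, so I'll test whether it transfers before committing. I'll stain submerged inserts on days 4, 7, 14 and 21, recording HTII-280+ cells both per total nuclei and per area. I'll also compare early-lifted, late-lifted and never-lifted inserts at the same age. If waiting helps, counts should climb after closure and end higher with the later lift. Meanwhile I'll hold slots for days 11 and 21, and settle on a week after whichever lift the pilot supports.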